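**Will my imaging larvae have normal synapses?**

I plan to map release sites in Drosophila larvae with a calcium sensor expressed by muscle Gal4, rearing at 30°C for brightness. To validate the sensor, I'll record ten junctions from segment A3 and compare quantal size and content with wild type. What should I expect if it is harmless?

**Best answer**

Your reference lacks the expression machinery as well as the sensor. Whatever a carrier does then gets assigned to its passenger. Lipid-protein disks used to deliver signals, for instance, can increase mouse blood progenitor numbers even when empty.

Your carrier is Gal4, and you could wrongly reject a good sensor. For unknown reasons, muscle drivers alone at 30°C can shrink quanta by 35–40% and boost quantal content by about half, leaving evoked potentials nearly normal.

Validate against co-reared driver heterozygotes. Requiring a difference from both controls could hide real harm, because lost compensation can resemble wild-type quantal content. Heat can also stop impaired receptors from being compensated, so recheck any release defect at 25°C, confirming sensor expression.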